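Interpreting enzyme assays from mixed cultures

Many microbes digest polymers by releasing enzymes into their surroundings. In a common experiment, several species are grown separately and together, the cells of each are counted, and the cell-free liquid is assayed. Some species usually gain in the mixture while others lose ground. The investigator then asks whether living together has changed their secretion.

The answer depends on how activity varies with population size. Accumulated enzyme can reach a ceiling, possibly because digestion products repress its synthesis. A species that falls to a fifth of its usual density while staying near that ceiling supplies almost as much enzyme as before. Scaling by cell number would suggest nearly fivefold stimulation.

To avoid this, grow every species alone to a series of final densities that includes its separate and mixed counts. Keep starting substrate and harvest time constant. Measure rates, and confirm that they add when supernatants are blended, allowing for dilution. Fit V = un/(K + n), where u is the ceiling and K is the density n giving half of it. Try a line through the origin too, since saturation may not hold in your organisms.

Add the fitted values at mixed counts to obtain P, and at separate counts to obtain S. Growth accounts for P − S. Observed activity minus P is the apparent change in secretion, which includes calibration error. Report both with uncertainties.

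Always compare S with the simple total of monoculture measurements. When all species remain at their ceilings, that total is itself an adequate prediction.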